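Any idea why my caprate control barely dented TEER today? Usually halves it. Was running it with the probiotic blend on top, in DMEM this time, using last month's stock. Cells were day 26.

My bet is the DMEM. Its 1.8 mM calcium precipitates caprate, leaving less to act on the cells, and any serum binds more. Go back to your usual buffer, ideally calcium- and magnesium-free HBSS apically, keeping calcium basolaterally.

If the blend shared those wells, it may also have bound caprate or protected the barrier, so give the control its own wells. If it contains live yeast, check the blend wells by Lucifer Yellow flux, since yeast can raise TEER nonspecifically in the first hours and mask opening junctions. The stock comes third: caprate can drop out in the cold, so make it fresh and warm it until clear. Day 26 is fine.

To separate these, run fresh caprate in your usual buffer, in DMEM and in DMEM plus blend, alongside old stock in usual buffer. Read TEER at 0, 15, 30 and 60 minutes. If even fresh caprate in buffer fails, check the measurement with 0.1% Triton X-100.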